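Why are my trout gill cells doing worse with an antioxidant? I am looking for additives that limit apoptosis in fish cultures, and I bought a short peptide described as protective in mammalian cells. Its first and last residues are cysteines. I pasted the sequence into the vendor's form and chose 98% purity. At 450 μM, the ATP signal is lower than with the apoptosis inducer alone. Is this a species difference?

Best answer: Check your certificate before blaming the fish. H- and -OH mean free ends, the usual vendor default, while the published peptide may have been acetylated and amidated. Peptides with terminal cysteines can protect when capped but badly damage cells when uncapped, however pure they are. Compare the original methods and order the capped version. This toxicity is thinly documented, so test both forms at 10–600 μM without inducer, under your usual conditions. Attempt rescue only at doses that preserve about 90% or more of the untreated, blank-subtracted ATP signal.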